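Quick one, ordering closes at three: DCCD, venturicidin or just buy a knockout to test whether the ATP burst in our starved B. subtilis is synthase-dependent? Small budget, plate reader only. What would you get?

Get the knockout. It gives the clearest answer with only a plate reader, and the Bacillus Genetic Stock Center distributes inexpensive single-gene deletions in strain 168. Ask for atpD (F1) and atpB (FO) deletions, which may behave differently when starved, and their parent, checking availability before you order. If you use another background, plan to move the marked deletions into it.

DCCD is cheap, but it reacts with other proteins and can affect respiration, so losing the burst wouldn't settle the question. Venturicidin is more selective, but costs more, and you'd still need to establish that it works in your intact cells.

Grow all strains in rich medium with glucose, since the mutants rely on substrate-level phosphorylation and will grow more slowly. Harvest at the same growth phase, starve identically, and compare the burst in three independent cultures. Plate for viable counts at the time of the assay, because a mutant that died during starvation also gives a flat trace. Even survivors may make little ATP by any route, so give each starved batch a parallel 5 mM glucose pulse. Freeze stocks on arrival to avoid accumulating suppressors.

Any burst that persists doesn't require intact synthase. If it disappears in a mutant that responds normally to glucose, dependence is likely. If the glucose response is also weak, that mutant's flat trace is inconclusive.

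If you need data before the strains can arrive, add DCCD to today's order. Try 20, 50 and 200 µM for 20 to 30 minutes before the trigger, with a matched ethanol control and an ATP spike to check for assay interference. It's a potent skin sensitiser, so make the stock in the hood with gloves.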